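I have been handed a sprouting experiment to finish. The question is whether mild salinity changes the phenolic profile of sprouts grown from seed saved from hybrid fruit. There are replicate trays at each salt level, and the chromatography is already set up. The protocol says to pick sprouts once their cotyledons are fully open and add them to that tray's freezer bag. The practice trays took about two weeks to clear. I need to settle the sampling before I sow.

I should bag each tray's early and late sprouts separately and make cohort a factor in the analysis. Open cotyledons only tell me that two sprouts look alike. If they got there a week apart, their phenolics may differ more than my salt levels will make them differ, and salt may raise a compound in just one group. A single bag would blur that. It could even suggest a response if salt merely made more sprouts late.

So I will germinate about 200 seeds first, fix two picking windows, and sow enough for each tray's smaller cohort to give about 0.1 g dry. Every cohort gets its own count, weight, freeze-drying and extraction.

For each compound and class, I will fit salt, cohort and their interaction, crossed with cultivar if I have several. Tray must be a random effect, since two bags share it. Then I can compare salt levels within cohorts and report their dry-mass shares.

The evidence is thin and comes from melon, so I will pilot this. If my cohorts agree in composition and response, one bag will do.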